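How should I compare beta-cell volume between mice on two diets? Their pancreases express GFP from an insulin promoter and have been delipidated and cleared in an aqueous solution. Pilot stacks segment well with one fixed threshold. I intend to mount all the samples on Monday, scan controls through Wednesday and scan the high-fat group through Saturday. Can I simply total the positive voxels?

Those totals could blame diet for volume lost to fading. GFP weakens at room temperature even unilluminated, so fewer voxels will pass your threshold by Saturday. Equilibrate every pancreas in matching solution containing 1% (w/w) EDTP (Quadrol), and use the same concentration in the gel and bath. This increases brightness and helps preserve it, so choose your threshold afterward. Alternate the groups and minimize exposure, because some loss remains. The benefit over days is not well measured, so check that your first region gives the same volume when rescanned on Saturday.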